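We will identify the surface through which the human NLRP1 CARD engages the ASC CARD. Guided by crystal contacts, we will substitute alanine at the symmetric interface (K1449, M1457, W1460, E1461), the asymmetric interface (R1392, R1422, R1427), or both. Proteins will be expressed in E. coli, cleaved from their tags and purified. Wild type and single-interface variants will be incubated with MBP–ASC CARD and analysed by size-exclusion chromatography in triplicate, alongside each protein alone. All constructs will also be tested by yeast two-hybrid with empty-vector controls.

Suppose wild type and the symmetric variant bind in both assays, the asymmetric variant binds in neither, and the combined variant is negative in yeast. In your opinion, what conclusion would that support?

The pattern points to the asymmetric surface, containing R1392, R1422 and R1427, as the one that NLRP1 needs to engage the ASC CARD. Binding disappears in two different assays when that surface is changed, yet survives four substitutions at the symmetric interface.

Misfolding could undo this reading, since a collapsed domain would fail in both assays wherever its binding site lay. For that to apply, the three arginine substitutions would have to disrupt the fold. These residues were chosen from crystal contacts, so they lie on the surface, and alanine is generally well tolerated in a helical bundle. The variant must also survive tag cleavage and purification, and it is run alone on the sizing column, where aggregation or substantial unfolding would show as a void peak or altered elution. Nothing described suggests either. The seven-residue variant is less secure because it is tested only in yeast, where poor expression also gives a negative, but the conclusion does not depend on it.

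The straightforward reading therefore holds. The results support ASC recognition through the asymmetric interface, with at least one of the three arginines making an important contribution, as would suit the charge complementarity typical of CARD interactions. The four symmetric-interface side chains are dispensable for binding detectable in these assays, and the combined variant is consistent with that assignment.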